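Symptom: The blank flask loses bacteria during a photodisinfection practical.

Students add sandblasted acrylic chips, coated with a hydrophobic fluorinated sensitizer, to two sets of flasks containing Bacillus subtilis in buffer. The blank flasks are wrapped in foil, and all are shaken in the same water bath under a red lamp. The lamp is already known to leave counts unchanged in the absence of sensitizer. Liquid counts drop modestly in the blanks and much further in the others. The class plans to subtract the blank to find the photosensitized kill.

The blank flasks contain coated chips, so their bacteria meet the same surface as those in the illuminated flasks. The planned subtraction is sound.

Trouble arises when the blank contains bare roughened polymer. Cells may stick to that readily while hardly sticking to a hydrophobic fluorinated coating. Deducting the bare loss then removes a background that is missing from the coated flask, and makes the killing look too small. This practical has no such mismatch. Whatever loss appears under the foil occurs with the coating present, and belongs in the baseline.

Calculate L = log10(initial count / final count) for each flask, using at least three flasks per condition. Then report mean L(lit) − mean L(foil), along with its uncertainty and the blank loss itself. This makes the usual assumption that the dark loss and the killing act independently. No further correction for light or heat is needed, because the lamp alone leaves counts unchanged and the shared bath keeps the temperatures equal. The class can go ahead as planned.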